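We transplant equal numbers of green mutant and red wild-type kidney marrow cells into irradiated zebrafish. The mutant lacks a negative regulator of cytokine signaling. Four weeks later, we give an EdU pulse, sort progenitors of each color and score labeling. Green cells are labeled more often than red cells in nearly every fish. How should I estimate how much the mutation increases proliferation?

Your red cells share limited niches and growth factors with the mutants, so the gap could reflect suppressed red proliferation. Run mutant:red and green wild-type sibling:red transplants in parallel, matching the red preparation, ratio, dose and fish numbers. Compare EdU-positive fractions between groups, green against green and red against red, with confidence intervals and fish as replicates. The green contrast estimates the mutant's change under competition, while the red contrast tests whether its neighbors changed. Simply subtracting the control gap leaves these effects combined. Until then, report only a difference relative to competing cells.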